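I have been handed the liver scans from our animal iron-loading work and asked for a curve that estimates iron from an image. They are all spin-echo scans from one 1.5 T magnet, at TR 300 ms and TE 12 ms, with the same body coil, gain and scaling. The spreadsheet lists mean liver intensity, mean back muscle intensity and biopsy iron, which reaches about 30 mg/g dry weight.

My instinct is to divide liver by muscle, but what would that cancel? The settings never changed. I would mostly be importing the muscle's own variability, which can cost precision at this short TR and iron range. So I will fit ln(iron) = a + b × S, where S is the plain mean liver intensity, and predict iron as exp(a + b × S). The evidence for this choice is thin, so I will also fit the ratio and compare residual scatter. My curve will hold only while the setup stays unchanged.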